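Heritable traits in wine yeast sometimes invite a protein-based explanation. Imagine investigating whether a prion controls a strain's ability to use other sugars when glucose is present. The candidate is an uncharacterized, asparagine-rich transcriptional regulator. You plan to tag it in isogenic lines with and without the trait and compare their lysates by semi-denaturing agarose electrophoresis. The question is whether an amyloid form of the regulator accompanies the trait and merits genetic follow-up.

Each line needs two lanes, one unheated and one boiled, and both must be searched for polymers.

The customary test expects an unheated smear that turns into monomer on boiling. Saccharomyces cerevisiae Sup35 meets this expectation, but YFP fusions of Ogataea methanolica Sup35 expressed in S. cerevisiae do not, although they form amyloid. Their N and NM polymers are only partly dissolved by boiling, and the N polymers appear in the gel only after it. My own view is that these amyloids are exceptionally stable to heat and that the unheated N polymers are too large to migrate. A wine yeast regulator may or may not share these properties. An unheated lane alone therefore risks missing its polymers, while a boiled lane alone risks erasing them.

Clear each lysate for 10 minutes at 1,600 g. Bring the supernatant to 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol, and divide it in two. Let one part stand at room temperature for 7 minutes while the other boils for 7 minutes. Load them in adjacent wells of a 1.8% agarose gel containing 0.1% SDS, then run and blot it. On the same gel, include both treatments of a heat-sensitive amyloid, such as Sup35 from a [PSI+] laboratory strain, and verify that boiling collapses it.

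One serviceable reading treats a smear in either lane as evidence of amyloid, even when it persists after boiling. Since smears do not demonstrate structure, examine the cells too. Look for assemblies that stain after 20 minutes in 30 μM thioflavin T and remain after 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent. Require both properties, as condensates can acquire hexanediol resistance without forming detectable filaments.

Finally, compare the lines under each treatment. If those with the trait have a smear in either lane and supporting assemblies, and those without it do not, take the regulator forward to curing and transmission experiments.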